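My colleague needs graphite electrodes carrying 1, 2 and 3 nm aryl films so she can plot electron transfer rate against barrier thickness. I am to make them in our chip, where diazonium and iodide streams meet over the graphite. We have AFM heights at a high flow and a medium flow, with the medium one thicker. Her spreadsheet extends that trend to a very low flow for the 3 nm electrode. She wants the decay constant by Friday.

Her decay constant depends on that thickness axis, and I can't trust its last point. At very low flow, accumulated iodine may mop up the aryl radicals, leaving the supposed 3 nm barrier nearer 1 nm. Electron transfer would then seem to fall off too gently with distance. I don't know where our chip's maximum lies, so I'll bracket the medium flow with equally long runs. At the winning flow I'll make the series by varying duration, from under a minute to hours. She gets measured heights, all from one channel position, for her fit.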